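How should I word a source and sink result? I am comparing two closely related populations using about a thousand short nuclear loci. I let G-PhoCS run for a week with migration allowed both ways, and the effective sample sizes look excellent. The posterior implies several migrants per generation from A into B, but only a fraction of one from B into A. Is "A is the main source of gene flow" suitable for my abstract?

Your loci are the product of lineages passing between populations over many generations. When that happens often, the pair approaches panmixia, and quite different migration histories probably leave similar patterns. Once either Nm passes roughly 1, a fresh run can give another magnitude or swap your source and sink. Good effective sample sizes within one chain cannot exclude this, and your smaller estimate is suspect too.

For now, write "gene flow was high, but we could not resolve its direction or exact rate."

To go further, obtain at least three chains from different seeds. Compute Nm(A to B) = M(A to B) × θ(B) / 4, and the reverse, from each chain's mutation-scaled parameters. Publish them all without merging any that conflict.

Then simulate your sampling, population sizes and divergence time under one-way and balanced migration at Nm = 0.01, 0.1, 1, 2 and 10, fitting each repeatedly with your settings. This matters because the threshold has not been widely tested. Keep your sentence only if the real chains agree, known directions are recovered, and balanced migration comes back balanced.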